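A failed rescue seems to show that a bacterial small RNA doesn't pair with its messenger. Yet if the mutated bases normally pair at two sites, a matching change at one leaves the other broken, and a real interaction can be dismissed. The experimenter has counted one consequence of a mutation that has two.

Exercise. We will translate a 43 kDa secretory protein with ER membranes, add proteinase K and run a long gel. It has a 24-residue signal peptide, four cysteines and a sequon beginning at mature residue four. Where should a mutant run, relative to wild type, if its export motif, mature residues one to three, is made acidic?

Solution. Like the RNA bases, these residues may affect two encounters, one with the export receptor and one with the glycosylation machinery. Counting only the first, we would predict equal mobility and might mistake a faster band for miscleavage.

In fact, acidic residues in this gap can stop an intact sequon being glycosylated while cleavage remains normal. The mutant then runs 2–3 kDa below wild type, whose receptor binding doesn't prevent glycosylation. The evidence is narrow, and some acidic mutants keep their sugar.

Unlike the RNA case, this calls for standards instead of a rescue. Replace the acceptor asparagine with glutamine in both constructs and run all four together. Comigration of the mutant with both standards indicates cleavage without glycosylation. Confirm with Endo H, which should lower wild type to that position. If the mutant also drops, it carries a glycan.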